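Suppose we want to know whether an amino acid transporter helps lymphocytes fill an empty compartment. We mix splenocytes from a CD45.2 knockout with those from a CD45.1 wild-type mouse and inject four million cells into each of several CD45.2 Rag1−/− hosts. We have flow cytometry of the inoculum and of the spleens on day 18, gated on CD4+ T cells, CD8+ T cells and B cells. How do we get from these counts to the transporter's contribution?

Consider one lineage, and let R be its ratio of CD45.2 to CD45.1 cells. The donors differ in the gene, which changes relative recovery by a factor g, and in congenic background, which changes it by a factor b. Assuming these multiply,

R(harvest) = R(input) × b × g.

Dividing and taking logarithms gives, for each recipient,

L = log2[R(harvest)/R(input)] = log2(b) + log2(g).

Reading L as the gene effect requires b = 1. That is roughly true for CD4+ and B cells. However, wild-type CD45.1 CD8+ cells can beat wild-type CD45.2 cells two- to tenfold in these hosts, giving L of about −1 to −3.3 with no gene effect at all. Since b depends on lineage, balanced CD4+ and B cells cannot supply it. Since recipients share the bias, averaging cannot remove it.

We therefore need a group in which g = 1. In every experiment, mix wild-type CD45.2 cells, preferably from littermates, with the same competitors, matching hosts, sex, dose and harvest day. Measure each mixture's input by lineage. Control L then estimates log2(b), so

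estimated log2(g) = mean L(knockout) − mean L(control).

Fit L against group with experiment as a block, and report the confidence interval for this difference. Choose group sizes from your controls' spread. No fixed b will serve, because it varies widely, its cause is unresolved, and the evidence comes from one laboratory's spleens at one time point.

Multiplication was an assumption, so check that the effect follows genotype. Swap the markers, or transfer cells with the same marker into separate hosts, remembering that separate transfers can miss defects requiring competition. Ratios also discard population size, so obtain absolute counts and measure division and death before claiming altered expansion.

With only the present data, b and g are inseparable. Any CD8+ skew is confounded with congenic background, and balanced lineages show no detectable effect in this assay.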